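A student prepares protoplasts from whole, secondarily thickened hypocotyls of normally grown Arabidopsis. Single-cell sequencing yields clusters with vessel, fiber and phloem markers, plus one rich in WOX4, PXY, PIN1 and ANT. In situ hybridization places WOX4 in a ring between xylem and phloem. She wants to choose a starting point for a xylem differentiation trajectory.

When can these markers mislead? In debarked wood, most initials are lost, and rays can rank highest for WOX4, PXY and PIN1 while staining near the cambium. Microdissected references should then identify endpoints first. Findings vary among labs, so check each tissue.

Does that concern apply here? No. Normally grown Arabidopsis lacks rays, and whole hypocotyls retain their cambium.

What should she do? She should root the trajectory in the marker-rich cluster as usual, then confirm that wall genes rise toward vessels and fibers.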